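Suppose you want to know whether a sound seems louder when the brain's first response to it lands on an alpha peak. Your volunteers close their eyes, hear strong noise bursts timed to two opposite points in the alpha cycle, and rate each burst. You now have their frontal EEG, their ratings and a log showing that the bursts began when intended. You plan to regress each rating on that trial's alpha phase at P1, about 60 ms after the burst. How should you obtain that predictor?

The electrode sums ongoing alpha and the sound's response, and zero-phase filtering spreads that response backward. This is probably why perfectly targeted, opposite conditions can look just tens of degrees apart by P1. Your regression would inherit that distortion, however good your log looks.

So cut each raw trial at P1. Fourier transform it, zero the negative frequencies, double the positive ones, apply a causal band-pass response spanning 0.75 to 1.25 times the alpha frequency, and invert. Regress ratings on the sine and cosine of the last sample's angle, remembering that it mostly describes where the earlier rhythm was heading.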